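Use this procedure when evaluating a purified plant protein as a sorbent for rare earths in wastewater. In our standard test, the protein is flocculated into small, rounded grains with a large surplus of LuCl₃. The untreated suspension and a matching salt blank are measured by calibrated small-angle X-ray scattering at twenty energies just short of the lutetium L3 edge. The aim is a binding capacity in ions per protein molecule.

1. After blank subtraction, solve I = I_S + 2f′I_C + (f′² + f″²)I_R at each q to isolate lutetium's contribution.

2. Represent the grains as lognormal spheres of protein·Luₓ, water and a distinct LuCl₃ phase. Never skip the salt here. The blank cannot cancel salt enriched within grains, and a single-material sphere would count it as bound, overstating capacity perhaps tenfold.

3. Compute n = φdN_A/M separately for complex (1) and salt (2), from volume fraction, density and formula mass, so that each can vary independently. Total metal density is m = xn₁ + n₂. Contrast is Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂) × 0.334 e/Å³, with Z electrons per formula.

4. Optimize composition, size and particle concentration against I_S = Δρ²P, I_C = Δρ·mP and I_R = m²P simultaneously, because all share the scaled sphere form factor P. Take x alone as the capacity.

5. Examine chi-squared across x under realistic density and fraction limits, since several divisions of the metal can fit equally well.

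6. Confirm with ICP-OES and ultraviolet absorbance on washed grains, as this model is unproven for plant proteins. That result takes priority when the fit is ambiguous.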